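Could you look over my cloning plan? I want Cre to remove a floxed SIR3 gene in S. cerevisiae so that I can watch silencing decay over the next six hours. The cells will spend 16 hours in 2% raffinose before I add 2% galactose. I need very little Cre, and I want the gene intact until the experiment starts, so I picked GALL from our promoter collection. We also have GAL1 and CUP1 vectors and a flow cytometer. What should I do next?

Replace GALL with full-length GAL1, integrated as a verified single copy. GALL gives only about a fiftieth of the induced output, yet it leaks more in raffinose, so you risk losing SIR3 overnight. Its truncation splits the pair of Gal4 sites that Gal80 needs for complete repression, which is the likely reason. A glucose test would conceal this, because Mig1 adds repression there. Expect CUP1 to be leakier still.

Next, confirm the choice in your background, since rankings can shift. Integrate each candidate once, driving the same fluorescent protein without a degron, and run steady-state raffinose cultures through the cytometer. Subtract the signal of reporter-free cells in the same medium, then divide by the similarly corrected signal of fully induced GAL1. Take the tightest promoter that induces well enough.

Fluorescence does not give a recombination rate, so test the Cre strain too. Keep it on glucose, and score excision after the raffinose growth and in an uninduced sample six hours later. If too many cells have recombined, cut the raffinose time or add a second control over Cre activity. If GAL1 makes too much Cre, try a shorter galactose pulse.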